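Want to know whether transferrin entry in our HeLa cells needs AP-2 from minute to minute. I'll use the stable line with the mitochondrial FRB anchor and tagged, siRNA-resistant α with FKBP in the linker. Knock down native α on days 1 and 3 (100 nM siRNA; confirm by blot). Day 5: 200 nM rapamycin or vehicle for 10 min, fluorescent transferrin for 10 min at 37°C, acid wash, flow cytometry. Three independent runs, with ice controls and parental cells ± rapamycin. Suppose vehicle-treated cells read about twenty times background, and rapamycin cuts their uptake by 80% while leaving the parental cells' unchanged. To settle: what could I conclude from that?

I first ask what mitochondrial rerouting relies on. It was developed for proteins that cycle through the cytosol of cultured mammalian cells, where an abundant anchor can capture them. AP-2 in HeLa fits: coated pits turn over in roughly a minute or two, so ten minutes allows several rounds of release and trapping. Uptake at twenty times background after confirmed knockdown also indicates that the tagged α works.

Could rapamycin itself reduce uptake through mTOR? It would need to cause a large drop within twenty minutes, and the unchanged parental cells argue against that. Could the cells simply lose surface receptors? I would need about a fivefold loss, whereas removing AP-2 while recycling continues should leave more receptors at the surface. The acid wash and ice controls keep that surface pool from being counted as entry.

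I would conclude that most transferrin uptake in these cells needs continuously available AP-2, with the dependence appearing within the ten-minute pretreatment and ten-minute assay. That is an acute requirement, although its onset is not resolved to a single minute. I would not call the remaining 20% AP-2-independent, since residual native α, incomplete trapping and any unsubtracted background could account for it.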